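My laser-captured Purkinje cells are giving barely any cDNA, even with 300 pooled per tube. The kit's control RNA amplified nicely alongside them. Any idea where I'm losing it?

My best bet is that the RNA is degrading during staining, or never getting off the cap. Three hundred Purkinje cells should give a few nanograms, which is plenty. The control clears the kit reagents, but doesn't test your tissue, extraction or carryover of inhibitors.

Degradation happens mostly in aqueous steps. Use fresh-frozen sections of about 10 µm, fix for 30 seconds in cold 75% ethanol, stain briefly with alcoholic cresyl violet, and dehydrate through fresh absolute ethanol. Capture within about 30 minutes. If the tissue was formaldehyde-fixed, that could explain everything, and you need proteinase K digestion, crosslink reversal and a random-primed kit.

Next comes collection and lysis. Inspect the cap to confirm that the cells arrived, then cover them with lysis buffer immediately. For PicoPure, incubate inverted for 30 minutes at 42°C before spinning down. Elute in the minimum volume and use as much as the reaction allows.

The third possibility is guanidine or ethanol inhibiting reverse transcription. An extra dry spin before elution helps with ethanol, while guanidine calls for another wash or a bead cleanup.

You can separate these in one run. Extract a fresh section and a scrape from a slide that has been through staining and a full capture session, and check both on a Pico chip. Poor RNA in both implicates the block, while poor RNA only in the scrape implicates slide handling. Meanwhile, amplify about 100 pg of control RNA alone, mixed with your captured extract, and after a mock extraction. Failure of the mixture means inhibition, and failure after extraction alone means purification losses. If everything passes, concentrate on transfer and lysis.

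If the column is responsible, try 20 to 50 cells lysed directly in the kit's buffer, provided it accepts cells. If your best tissue has a RIN below about 6 or 7, switch to random priming, since extra PCR cycles won't recover what oligo(dT) missed.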